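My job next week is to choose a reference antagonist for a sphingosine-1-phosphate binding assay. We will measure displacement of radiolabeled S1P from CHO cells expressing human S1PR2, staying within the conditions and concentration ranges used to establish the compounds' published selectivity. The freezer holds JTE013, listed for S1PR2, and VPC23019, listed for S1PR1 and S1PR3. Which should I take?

Can I choose from the catalog description? I would hesitate with zebrafish embryos soaking in 50–100 µM drug, where these antagonists can stray from their mammalian profiles and, on thin evidence, JTE013 can miss S1pr2. A subtype claim there needs titration and genetics. But I have the human receptor, in the kind of assay and dose range that produced the description, so it applies. Routine vehicle and nonspecific binding controls are enough. I will take JTE013.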